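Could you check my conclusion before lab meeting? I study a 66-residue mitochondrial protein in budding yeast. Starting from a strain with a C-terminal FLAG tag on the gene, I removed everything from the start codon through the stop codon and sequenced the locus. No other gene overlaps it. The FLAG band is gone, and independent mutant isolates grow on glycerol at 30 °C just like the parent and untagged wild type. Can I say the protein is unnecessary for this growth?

Your edit removed the entire coding sequence, so the locus cannot make any part of the protein. You have a null, and the ordinary interpretation holds.

A vanished band can mislead when the mutation is a premature stop. Such an allele may still make a short, active peptide that ends before the tag. Testing a tagged copy of that peptide can mislead again, because the tag may inactivate it. That situation calls for comparing the untagged allele with one that makes no peptide. Your strain already makes none, so you need no fragment constructs or further alleles.

Go ahead with the usual growth analysis. Estimate doubling times from the exponential phase of replicate cultures, and report the difference between mutant and wild type with a confidence interval, so listeners can see how small a defect you could have missed. Show the sequencing as evidence of deletion, with the blot as support. Then state that the protein is dispensable for growth on glycerol at 30 °C under your culture conditions.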